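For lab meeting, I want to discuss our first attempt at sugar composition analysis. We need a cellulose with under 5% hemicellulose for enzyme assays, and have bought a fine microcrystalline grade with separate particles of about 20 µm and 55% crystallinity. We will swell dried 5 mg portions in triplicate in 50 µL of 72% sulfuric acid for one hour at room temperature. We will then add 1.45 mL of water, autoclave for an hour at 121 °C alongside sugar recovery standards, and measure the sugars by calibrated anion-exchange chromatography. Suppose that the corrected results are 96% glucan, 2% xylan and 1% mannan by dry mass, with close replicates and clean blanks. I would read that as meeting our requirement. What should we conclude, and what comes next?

The supposed results give 3% hemicellulosic sugars and account for 99% of the dry mass. The reading fails only if at least another two percentage points of hemicellulose were lost or counted as cellulose.

Incomplete hydrolysis is the first candidate, since crystalline cellulose resists acid and close replicates could share the same shortfall. However, 50 µL of 72% acid supplies about 59 mg of sulfuric acid for 5 mg of solid, and separate 20 µm particles should be penetrated well within an hour. Dilution gives just under 4% acid, the usual strength for the autoclave step. Water is in vast excess over the roughly 0.55 mg that hydrolysis consumes. Above all, a substantial undissolved residue is incompatible with 99% recovery, and leftover crystalline cellulose would make the material appear less pure than it is.

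Sugar destruction could work in the other direction, because xylose degrades faster than glucose. The recovery standards correct for this, albeit imperfectly, as free and polymer-bound sugars do not experience identical exposure. Even an uncorrected further loss of 20% of both minor sugars would raise their total only to 3.75%. Reaching 5% would require a 40% loss beyond the correction, which is implausible under these conditions.

Some glucose could also come from hemicellulose. Microcrystalline cellulose is generally made from wood pulp or cotton, and wood glucomannans contain roughly one glucose per one to four mannoses. The mannan would therefore bring about 0.3 to 1% glucan with it, giving around 4% hemicellulose at most. Side groups on so little xylan add only a few tenths of a percent. Abundant xyloglucan or mixed-linkage glucan is not a credible expectation in such an acid-treated product.

None of these possibilities overturns the interpretation, and the near-complete mass balance supports it with good confidence. The cellulose should be reported as containing about 3% hemicellulose, measured as xylan plus mannan, and as meeting the requirement. The next step is to use this lot in the enzyme assays, with no further characterisation needed.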